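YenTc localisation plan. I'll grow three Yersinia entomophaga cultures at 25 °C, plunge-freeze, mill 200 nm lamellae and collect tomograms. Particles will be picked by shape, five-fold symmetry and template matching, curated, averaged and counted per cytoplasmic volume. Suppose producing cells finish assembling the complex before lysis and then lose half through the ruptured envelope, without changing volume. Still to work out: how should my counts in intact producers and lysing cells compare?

Assembly finishes before lysis, so no new particles appear to replace those that escape. Volume is unchanged, so halving the number per cell halves the number per unit volume. A 200 nm lamella samples only part of each cell, but dividing by the cytoplasmic volume actually imaged accounts for that.

Could I be counting other complexes or debris as YenTc? False picks would have to make up a substantial share of the total to distort a twofold difference. YenTc is a multi-megadalton particle with a distinctive elongated, five-fold shape, readily distinguished from ribosomes and chaperonins, and curation should remove most mistakes. Even a background equal to 10% of the true intact count in both groups would only move the ratio from 0.50 to about 0.55.

I will calculate densities per cell, summarise them by culture and compare across the three cultures. Intact producers should contain about twice as many particles per cytoplasmic volume as lysing cells, with the same assembled structure in both.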